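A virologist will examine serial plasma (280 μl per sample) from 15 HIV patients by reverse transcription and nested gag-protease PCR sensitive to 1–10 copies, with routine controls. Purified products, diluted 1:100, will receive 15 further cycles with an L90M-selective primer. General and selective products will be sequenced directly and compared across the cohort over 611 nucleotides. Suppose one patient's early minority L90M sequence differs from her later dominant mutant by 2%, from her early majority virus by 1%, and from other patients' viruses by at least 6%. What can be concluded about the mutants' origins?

Over 611 nucleotides, the early minority mutant differs by about 6 positions from the patient's early majority virus, 12 from her later dominant mutant, and at least 37 from anyone else's virus.

The first concern is a mix-up or carry-over, since nested PCR sensitive to a few copies, followed by selective amplification, could readily pick up another patient's L90M product. Such a contaminant would, however, match its source closely and lie about 6% or more from her own virus. The observed pattern is the reverse, so the cohort comparison effectively excludes this explanation. Carry-over from her own later sample is also unlikely, because it should reproduce that sequence rather than differ at 12 sites.

A second concern is that the minority sequence is just majority virus altered by mispriming or polymerase error. The primer does write L90M into its product, so the flanking sequence is the informative part. Mispriming on bulk virus would return essentially the majority sequence, and scattered polymerase errors largely disappear in direct sequencing. Even a product descended from one molecule would be unlikely to acquire six changes. The sequence therefore most likely represents a real minority variant.

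The remaining question is how much ancestry the distances establish. Twelve differences make simple expansion of the unchanged early mutant unlikely, but drug selection over a long interval, or recombination, could carry the same L90M into a changed background.

Both mutants can thus be attributed to her own viral population. The early one is a close offshoot of the virus then circulating, and the later one is a distinct variant, consistent with L90M arising more than once. Separate origins would be well supported if a tree of her serial sequences showed that the later mutant lacks the early mutant's distinguishing changes, particularly synonymous ones near codon 90. The distances alone suggest this without proving it.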